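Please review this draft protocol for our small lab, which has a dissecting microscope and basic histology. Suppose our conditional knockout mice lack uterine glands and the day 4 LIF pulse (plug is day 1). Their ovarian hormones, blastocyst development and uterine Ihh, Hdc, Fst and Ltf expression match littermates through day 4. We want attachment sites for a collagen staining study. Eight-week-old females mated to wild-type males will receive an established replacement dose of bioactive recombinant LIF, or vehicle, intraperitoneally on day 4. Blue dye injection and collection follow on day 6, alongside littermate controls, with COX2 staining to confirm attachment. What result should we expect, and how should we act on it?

My first question is whether LIF alone can plausibly restore attachment. The knockouts lack the day 4 pulse, but their hormones, blastocysts and receptivity markers are normal up to that point. Four transcripts don't prove full receptivity, but they give me no reason to suspect an earlier block. LIF acts on the luminal epithelium, which these mice retain, and the dose and bioactivity are established. I therefore expect attachment with LIF, and unattached blastocysts without blue bands with vehicle.

Glands supply more than LIF, though, so could the sites disappear before collection? Their other secretions support decidualization and embryo growth, and I wouldn't count on a sustained pregnancy. But attachment normally begins on the night of day 4, so day 6 is early enough that sites should remain, even if small. Blue dye alone shows only vascular permeability, but an embryo against the uterine wall with local COX2 staining on sections settles that ambiguity.

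Next I need to consider what the collagen comparison would mean. Rescued knockouts receive an injection and a systemic LIF bolus, whereas untreated littermates would have neither. The knockout vehicle group controls for the injection's effect on attachment, but should yield no sites to stain. Giving littermates LIF wouldn't equalize exposure either, since it would add to their own pulse. Rescued sites also lack glands and may lag in decidualization, which itself remodels collagen. These differences would matter if I were attributing a collagen change specifically to gland loss. The stated aim is to obtain attachment sites, however, and none of them prevents that.

I see little risk of the protocol failing to supply the tissue, so I would go ahead as drafted. I expect blue, COX2-positive sites in LIF-treated knockouts and littermates, and essentially none in vehicle-treated knockouts. I would take the confirmed sites forward for collagen staining, describing them as LIF-rescued attachments in a glandless uterus.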